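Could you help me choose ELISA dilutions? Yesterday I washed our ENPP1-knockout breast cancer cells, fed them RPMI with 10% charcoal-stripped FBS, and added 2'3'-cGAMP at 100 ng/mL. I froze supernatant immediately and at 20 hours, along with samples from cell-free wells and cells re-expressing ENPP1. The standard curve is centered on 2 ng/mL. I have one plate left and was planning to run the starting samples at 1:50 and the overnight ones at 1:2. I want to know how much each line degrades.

Run the overnight knockout and cell-free samples at 1:50 too, because they probably still contain close to 100 ng/mL. Your 1:2 plan would make sense with ordinary FBS, whose soluble ENPP1 destroys cGAMP. Charcoal-stripped FBS can lack that activity, even though stripping is aimed at small molecules. At 1:2 you could be loading 50 ng/mL, about 25 times the curve's midpoint.

The dilution factor is the expected concentration divided by the midpoint, here 100/2 = 50. Only the re-expressing cells have a clear reason to lose much cGAMP, so run those at 1:50, 1:10 and 1:2.

After correcting for dilution, divide each final concentration by its starting value to get recovery. Cell-dependent loss is 1 − (recovery with cells / cell-free recovery).

Look at the cell-free result first. The evidence for stability comes from one commercial serum product, so these wells are the test of your lot. If they hold steady but the knockout wells fall, check for leftover growth medium and see whether an ENPP1 inhibitor prevents the loss.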